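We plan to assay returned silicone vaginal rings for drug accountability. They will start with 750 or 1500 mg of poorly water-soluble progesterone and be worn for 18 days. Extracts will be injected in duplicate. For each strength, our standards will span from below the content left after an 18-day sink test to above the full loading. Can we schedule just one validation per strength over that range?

You are using a well-diluted test to anticipate behaviour in very little liquid, where accumulating output can slow its own release. That may well happen here. Vaginal fluid apparently saturates with progesterone, so both strengths could release similar amounts, far below their sink values.

To upset your schedule, though, it would have to push samples outside the validated range. Saturation can only leave more drug in a ring, and never more than it started with. Your standards already extend above the full loading. Book the one validation per strength, and assay the rings as planned.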